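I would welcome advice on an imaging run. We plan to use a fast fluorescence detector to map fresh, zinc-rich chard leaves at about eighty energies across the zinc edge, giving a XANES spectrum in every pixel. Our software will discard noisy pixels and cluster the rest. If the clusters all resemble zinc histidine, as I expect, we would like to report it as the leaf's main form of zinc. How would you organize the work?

Start by finding out how much zinc your noise filter throws away. Keeping only clean pixels favors enriched tissue, much as choosing microbeam points does, so matching clusters would not establish uniform chemistry. In zinc-rich spinach, similar point spectra can accompany a ground bulk spectrum that suggests another ligand. Missed dilute zinc is only one possible cause, but the pattern justifies checking your chard.

Allowing for thickness, see where the retained pixels fall on the intensity histogram of a representative map. Divide their background-subtracted counts by the map total to get w. If their zinc-weighted histidine fraction is f, the tissue's fraction lies between w × f and w × f + 1 − w.

Next, record a broad-area spectrum of the intact leaf on the same instrument, with the same foil calibration and standards, checking repeat scans for damage. If no mixture of your clusters reproduces it, you have missed a pool, and summing the rejected pixels is worth trying.

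Use the clusters to describe local chemistry, and name the main form from the broad spectrum.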